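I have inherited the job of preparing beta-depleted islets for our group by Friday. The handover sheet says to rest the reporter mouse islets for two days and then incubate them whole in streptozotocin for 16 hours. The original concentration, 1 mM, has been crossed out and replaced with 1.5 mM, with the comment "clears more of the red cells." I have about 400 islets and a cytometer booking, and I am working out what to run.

The handwritten increase catches my eye, since that small step can turn selective beta-cell loss into death of almost the entire islet. Fewer red cells would look like success either way, and GLUT2 uptake is no assurance. The window is thinly documented, so I will split my islets among vehicle, 0.5, 1.0 and 1.5 mM. I will count dispersed and floating cells together, using a viability dye. Then I will take living red and living non-red cells as percentages of everything, dead cells included, and divide each by its vehicle percentage. I want red survival down and non-red survival near one.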